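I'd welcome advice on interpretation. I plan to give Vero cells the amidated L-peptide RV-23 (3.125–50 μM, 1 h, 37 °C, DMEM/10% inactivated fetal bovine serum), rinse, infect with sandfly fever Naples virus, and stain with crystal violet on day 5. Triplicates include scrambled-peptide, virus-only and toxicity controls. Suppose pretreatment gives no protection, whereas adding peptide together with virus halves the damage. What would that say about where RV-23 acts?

Pretreatment followed by rinsing tests whether a peptide leaves cells in a lasting resistant state. Adding it with the virus also lets it meet free virions and be present during attachment and entry.

An unprotected L-peptide can be cut by serum proteases, even after heat inactivation, so could breakdown explain the failed pretreatment? It would have to disappear before it could act, yet both arms start with fresh peptide in the same medium, and it lasts long enough to work in one of them. Some loss over an hour could raise the apparent effective concentration, but is unlikely to create this difference.

Provided the protection occurs at nontoxic doses and the scrambled peptide does little, your result would indicate that RV-23 acts on the virion or on an early step such as attachment or entry, without durably protecting the cell. Damage to the viral envelope is plausible for a membrane-active peptide. To separate that from an entry block, preincubate virus with peptide, dilute below the active concentration, and titrate the remaining infectivity.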